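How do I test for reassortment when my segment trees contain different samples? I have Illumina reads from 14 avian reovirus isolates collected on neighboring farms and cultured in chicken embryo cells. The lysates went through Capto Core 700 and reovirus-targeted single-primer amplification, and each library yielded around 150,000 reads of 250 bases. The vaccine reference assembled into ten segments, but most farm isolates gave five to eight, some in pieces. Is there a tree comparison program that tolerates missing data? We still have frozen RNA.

Recover the missing segments first, because an absent segment could be the very one that was exchanged.

Map your reads to chicken and reovirus. You will probably find that just 1–5% are viral, since resin and targeted amplification leave abundant host RNA in field isolates. At 2%, with two-thirds passing filters, your mean depth is about 20×. The vaccine reference is misleading because culture-adapted strains can do well regardless.

Go back to the frozen RNA and deplete rRNA before making cDNA. Anneal DNA probes against chicken 18S, 28S and mitochondrial transcripts, treat with RNase H and then DNase I, and bead-purify. Amplify as before. Most libraries should become majority viral, although the supporting evidence is narrow, so try a few first. Allowing 280,000 reads each gives 200× even at 10% viral.

Remove host reads, assemble de novo, and confirm ten segments totaling about 23.5 kb, each near 30× or better. Divergent, well-covered copies of one segment suggest mixed strains, which can mimic reassortment. Resolve those, and then compare your trees.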